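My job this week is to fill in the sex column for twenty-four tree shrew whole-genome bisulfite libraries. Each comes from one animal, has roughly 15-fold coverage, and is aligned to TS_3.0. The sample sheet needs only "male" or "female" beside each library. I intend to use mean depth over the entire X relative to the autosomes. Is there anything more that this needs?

Sequencing reads are drawn roughly in proportion to the DNA copies present. A female has two X chromosomes for every pair of autosomes and a male has one, so relative X depth should be about twice as high in females. Bisulfite libraries carry that signal in their read counts too.

I do recall a catch with this assembly. It lists no Y, but the stretch labelled X at about 4.54–6.14 Mb gets reads only from males, likely because it is misassembled Y. If I were picking a PCR target or comparing particular genes between the sexes, I would need local female-to-male depth before believing the label.

What I have been asked for, though, is one call per library from the entire chromosome. The block is about 1.6 Mb, a small share of the X, and the whole-X average remains about twice as high in females with it included. I am making no claim about the linkage of any locus, so the ordinary calculation answers the question.

My steps are these.

1. I will apply the same duplicate removal and mapping-quality settings to all twenty-four libraries.
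2. For each, I will calculate mean read depth across the X and across the autosomes, using coverage and leaving methylation percentages aside.
3. I will divide the X mean by the autosomal mean, which cancels differences in sequencing effort.
4. I will plot those values, expecting one group near one and another near one half.
5. I will enter the upper group as female and the lower group as male, and keep each library's value beside its call so that anyone can see the basis for it.

A window scan and confirmatory PCR would address a question that this sheet does not ask. I am going ahead with the whole-chromosome average.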